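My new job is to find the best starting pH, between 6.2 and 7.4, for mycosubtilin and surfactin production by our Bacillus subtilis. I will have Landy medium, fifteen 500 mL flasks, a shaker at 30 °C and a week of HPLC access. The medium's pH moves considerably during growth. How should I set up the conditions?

Restraining that movement means adding something in quantity and then treating it as scenery. But sheer amount can turn a slight chemical influence into a strong one. I remember that a mouthwash's antiseptic can look feeble because of the excess benzoate preserving it, probably through the two associating. The active ingredient gets blamed for its surroundings.

I could blame pH just as unfairly. Matching pKa values would put MES in my acidic flasks and MOPS in the rest, and inhibition by MES would push my apparent optimum upwards.

That particular inhibition is known, if only from one strain and without an explanation. With 100 mM MES, mycosubtilin can be some sixfold lower than with MOPS from the same starting pH. Blending them might simply depress every flask.

So I will use 100 mM MOPS alone, in triplicate at 6.2, 6.5, 7.0 and 7.4, plus three unbuffered flasks. I accept somewhat more drift, especially at 6.2, and will record it. I will sample pH, biomass and both products every 12 hours to 72 hours, and longer if titers are rising, to catch late surfactin and any fall in mycosubtilin.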